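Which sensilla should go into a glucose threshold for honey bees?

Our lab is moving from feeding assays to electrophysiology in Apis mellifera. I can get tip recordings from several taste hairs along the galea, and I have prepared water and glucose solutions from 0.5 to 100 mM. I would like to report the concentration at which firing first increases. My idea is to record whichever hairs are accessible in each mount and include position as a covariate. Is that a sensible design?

Best answer: Choose a fixed set of hairs by their water responses before you collect any glucose data.

The reason comes from Bombus terrestris. Its galeal A-type hairs 4–6, numbered from the tip, are more active in water than hairs 1–3, and sorting cannot distinguish that activity from the main sugar neuron's. Nonstimulating sugars suppress it beyond about 10 mm sugar concentration (that is, 10 mM), so a rising sugar response can be masked by a falling water response. Your covariate would allow only a constant offset, as would subtracting a blank. In that bee, the solution is to use hairs 1–3 throughout.

Those numbers rest on sparse evidence and may not transfer to Apis. Apply demineralized water to every reachable position in some pilot bees. Next, track the background across a series of a nonstimulating sugar, such as lactose if it proves inactive in your preparation. Commit to the quietest positions and record them in every animal. Finally, compare each glucose level with water, allowing for bee, hair within bee and multiple testing. Give the first significant increase together with the preceding level.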